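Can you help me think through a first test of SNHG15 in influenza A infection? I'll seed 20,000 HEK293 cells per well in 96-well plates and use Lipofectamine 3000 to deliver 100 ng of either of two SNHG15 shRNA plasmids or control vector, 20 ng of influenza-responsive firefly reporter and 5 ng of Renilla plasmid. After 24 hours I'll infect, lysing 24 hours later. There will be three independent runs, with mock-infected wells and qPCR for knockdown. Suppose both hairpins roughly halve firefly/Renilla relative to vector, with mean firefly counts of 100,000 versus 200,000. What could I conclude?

A falling ratio could reflect rising Renilla rather than falling firefly. Here, however, raw firefly and the ratio both halve, implying roughly unchanged Renilla. That also argues against cell loss, poorer transfection or general translational suppression large enough to explain a twofold effect. Counts of 100,000 to 200,000 are ordinarily within a luminometer's working range, and the mock wells will show how much is infection-dependent.

Delivery and timing could limit knockdown. Roughly 10¹⁰ hairpin plasmids are supplied to a few tens of thousands of readily transfected cells, at a fivefold mass excess over reporter, so most cells producing firefly should also express hairpin. Knockdown generally develops over 24 to 48 hours and may be incomplete at infection, but it overlaps the period when reporter accumulates. This would tend to understate an effect, particularly on entry.

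Hairpins can also act on unintended targets. Two different sequences producing the same reduction make sequence-specific artefacts unlikely. A general response to hairpin expression remains possible if the control vector is empty, although steady Renilla argues against a broad one, and a non-targeting hairpin would address it.

Provided qPCR confirms knockdown and mock signals are low, the reasonable conclusion is that SNHG15 depletion roughly halves influenza-driven reporter expression, making SNHG15 a candidate supporting host factor in HEK293 cells. The result does not identify the affected step or establish that infectious yield halves. Rescue with hairpin-resistant SNHG15 and a direct measurement of viral RNA or titre would be the next tests.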